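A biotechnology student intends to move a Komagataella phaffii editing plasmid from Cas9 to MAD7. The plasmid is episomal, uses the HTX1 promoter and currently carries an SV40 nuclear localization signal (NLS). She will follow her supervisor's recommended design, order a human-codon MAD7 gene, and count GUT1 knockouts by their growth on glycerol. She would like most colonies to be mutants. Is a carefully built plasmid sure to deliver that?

**1. What is the usual way to make this switch, and what is wrong with it?**

The usual way is to exchange the nuclease, keep SV40, and try more guides if editing is poor. In this set-up, human-codon MAD7 with SV40 gives few or no GUT1 mutants, while the same gene with the NLS from the host's Set7 protein edits far better. Guide troubleshooting misses that fix. The design to follow puts the Set7 NLS on the C-terminus in place of SV40 and uses Inscripta's E. coli guide scaffold.

**2. Does that design guarantee that most colonies will be mutants?**

No. Human codon optimizations differ in how well they work, so even with Set7, editing ranges from about a fifth to nine-tenths of colonies. She should copy exactly a human-codon sequence that already edits well with Set7 and tell the vendor not to reoptimize it. If she has none, she should compare several versions. Switching to K. phaffii codons is no safe shortcut, because such a gene can fail with Set7 yet edit with SV40.

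**3. How does she find out whether her own build works?**

She makes an SV40 version that is otherwise identical and gives both plasmids the same proven GUT1 guide with a TTTN PAM. She transforms 100 ng of each side by side, then scores about 40 random colonies from each. A mutant grows poorly on 1% glycerol minimal plates but normally on YPD.

If both plasmids score high, the NLS is not limiting with that guide. If both score low, she examines the coding sequence, scaffold and guide expression. Success at GUT1 does not ensure success at other genes, which need their own checks. If Set7 scores far higher, as expected, she keeps that plasmid and takes her knockouts from its plates.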